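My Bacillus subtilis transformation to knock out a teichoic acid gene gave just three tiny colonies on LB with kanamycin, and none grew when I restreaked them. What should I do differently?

Those colonies were probably background, so either the transformation failed or the knockout is lethal or very sick. Repeat it alongside a no-DNA control and genomic DNA carrying a harmless kanamycin marker.

- If the positive control fails, fix competence or selection. Use freshly competent cells of a 168 derivative, about 1 µg of DNA, 60 to 90 minutes of outgrowth and 5 to 10 µg/mL kanamycin. The usual E. coli dose of 50 µg/mL can be too high.
- If only the knockout fails, check which gene you are deleting. Loss of tagO or tagA gives slow, rounded cells, while later genes such as tagB, tagD and tagF are normally essential because blocking them traps lipid carrier. For viable but sick mutants, add 20 mM magnesium, incubate for two to three days at 30°C and restreak on the same medium. Magnesium can weaken kanamycin selection, so supplement the control plates too.
- If the gene should be dispensable, check for roughly 1 kb flanks and polarity on essential neighbors. Genomic DNA from the Bacillus Genetic Stock Center's BKK mutant, if available, is an easy alternative.

For an essential gene, put an IPTG-inducible copy at amyE and delete the native one with 1 mM IPTG present, or use CRISPRi. Confirm both junctions by PCR and freeze mutants promptly, because suppressors can take over.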